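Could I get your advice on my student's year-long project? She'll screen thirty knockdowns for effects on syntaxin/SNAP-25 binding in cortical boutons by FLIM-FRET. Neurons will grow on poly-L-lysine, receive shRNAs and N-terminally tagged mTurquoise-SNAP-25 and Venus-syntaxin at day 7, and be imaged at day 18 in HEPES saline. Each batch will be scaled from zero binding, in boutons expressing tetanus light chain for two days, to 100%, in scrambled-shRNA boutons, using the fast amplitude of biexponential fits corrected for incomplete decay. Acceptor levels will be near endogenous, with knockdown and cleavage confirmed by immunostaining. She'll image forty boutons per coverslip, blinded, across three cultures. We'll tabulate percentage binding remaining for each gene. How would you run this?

The whole table depends on its two anchors, so I'll follow a SNAP-25 molecule in a bouton that is meant to define zero. Tetanus light chain arrives and cuts synaptobrevin, and release largely stops. But SNAP-25 and syntaxin are both intact and still share the plasma membrane. They can bind each other without synaptobrevin, and over two days those binary complexes may persist or even accumulate as they stop being consumed by fusion. The bouton is silent, yet the interaction she is measuring can remain. Immunostaining would confirm cleavage without revealing this problem.

That matters for every gene. If the toxin signal lies close to the scrambled signal, she will divide by a small, noisy difference. If it lies above, the scale reverses. Even with a comfortable gap, zero would mean the binding left after synaptobrevin cleavage, and a knockdown that truly separated the pair would score below it.

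I am less troubled by the other steps. N-terminal tags spare the membrane anchor of syntaxin and the C terminus of SNAP-25, though their separation could make FRET weak. Near-endogenous acceptor levels limit crowding, and the correction handles incomplete decay between pulses. Untagged partners dilute the signal, which is tolerable for relative comparisons. Eleven days is reasonable for knockdown, which she verifies, and HEPES saline should hold pH during imaging. The fast amplitude can include the donor's own decay complexity and chance proximity, but a proper baseline would account for those.

I would replace the zero before starting the screen, because I am quite confident that tetanus toxin risks distorting every percentage. Use boutons expressing the same donor with a membrane-targeted Venus-syntaxin whose SNARE motif is disrupted to prevent SNAP-25 binding, at matched bouton acceptor levels. As the one precaution, pilot this against donor-only and scrambled boutons, proceeding only if it sits near donor-only and clearly apart from scrambled.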